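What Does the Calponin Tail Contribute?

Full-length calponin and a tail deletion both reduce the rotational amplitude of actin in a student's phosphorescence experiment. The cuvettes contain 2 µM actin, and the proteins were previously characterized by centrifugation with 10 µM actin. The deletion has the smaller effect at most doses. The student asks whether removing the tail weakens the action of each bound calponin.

First measure how much of each protein binds at 2 µM actin. Pellet samples identical to those in the cuvettes, at the same temperature and throughout the dose range, using five times the usual volume. Then graph amplitude against v = bound calponin/actin protomers.

Constants from concentrated actin can overstate v for one construct yet serve well for its relative, and allowing for depletion does not remove the error. A twofold overestimate would make equally effective molecules seem half as active. Few data show how common this is, so compare calculated and observed v for both.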